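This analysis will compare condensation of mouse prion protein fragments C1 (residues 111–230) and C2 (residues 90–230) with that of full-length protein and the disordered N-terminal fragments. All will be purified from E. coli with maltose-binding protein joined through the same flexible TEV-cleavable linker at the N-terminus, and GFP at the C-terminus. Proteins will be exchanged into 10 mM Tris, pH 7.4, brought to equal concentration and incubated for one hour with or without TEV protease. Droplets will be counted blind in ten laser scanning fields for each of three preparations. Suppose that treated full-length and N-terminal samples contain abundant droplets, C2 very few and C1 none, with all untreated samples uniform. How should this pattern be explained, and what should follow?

Let's follow each protein from the tube to the count. First, TEV has to release it, and uncut C1 or C2 would stay soluble and look negative. But every construct has the same flexible linker, and both fragments begin with disordered sequence ahead of the folded domain, which starts around residue 125. Cleavage would have to fail badly and selectively at sites that should be similarly exposed, so this is unlikely. A gel of the reactions will confirm it cheaply.

Once freed, the protein can stay dissolved, form droplets or aggregate. Could we miss material that clumps or settles? Its GFP should reveal it, as either bright deposits or a dimmer solution, so substantial loss would be hard to overlook.

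That leaves us with sequence. C1 lacks both basic clusters and the aromatic octarepeats, C2 regains only the second basic cluster, and the N-terminal fragments condense without the folded domain. We should conclude that the disordered N-terminus drives condensation under these conditions, probably through multiple cation–π and aromatic contacts, and that residues 90–110 alone support it only weakly. Next we should titrate concentration and salt, test fluidity by photobleaching, and mutate the basic clusters and octarepeats separately.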